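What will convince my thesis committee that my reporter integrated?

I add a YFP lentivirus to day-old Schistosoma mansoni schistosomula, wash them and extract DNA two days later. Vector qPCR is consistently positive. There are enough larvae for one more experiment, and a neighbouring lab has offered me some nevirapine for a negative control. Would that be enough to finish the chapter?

Sequence the vector–genome junctions, since they show directly that vector is attached to worm DNA. Demand the vector end plus at least 30 uniquely aligned host bases at mapping quality 30, drop duplicates and collapse sites within 250 bases. Show separately the minority where the long terminal repeat's final CA touches host sequence. That is integrase's signature, and the rest may include artifacts.

Spend your remaining larvae on DNase-treated vector, either active or heated for two hours at 65°C, at matched doses. Heating should leave early and late cDNA near background at 24–48 hours. Then preamplify with two independent retrotransposon anchor sets and divide vector qPCR copies by those from equally diluted, unamplified template. Active vector should come out well ahead. Persistent signal after heating, or missing junctions, suggests plasmid or unintegrated DNA.

Nevirapine could make your success look like failure. Although it needs no activation, treated schistosomula will probably read about the same as untreated ones. That expectation has limited backing, so explore it if larvae are spare, checking your stocks in mammalian cells alongside.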